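A lead acetate strip blackens above bacteria that release hydrogen sulfide, and this distinguishes two types of a cattle bacterium. Slow producers leave it white at the standard three-day reading, so they are labelled non-producers, although most would darken it by day five.

Similarly, the drug Yoda1 dehydrates red cells within half an hour in calcium-rich saline, but needs about six hours in culture medium, probably because calcium is scarcer there. Sampled on the saline schedule, it looks useless. In both cases, a deadline suited to quick responses turns "not yet" into "no".

**Exercise.**

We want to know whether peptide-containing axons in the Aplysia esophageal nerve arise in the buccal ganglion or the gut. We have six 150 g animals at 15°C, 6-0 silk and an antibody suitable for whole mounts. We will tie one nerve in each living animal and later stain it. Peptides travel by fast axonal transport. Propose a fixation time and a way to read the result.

**Solution.** Each animal gives one observation, and the tempting time for it comes from the fastest process involved. Any signal that develops more slowly will then be scored as absent. Fixing the nerve corresponds to reading the strip, and transport speed, like the saline schedule, suggests too short a wait. A one-day experiment would make ligation seem uninformative.

The match has a limit: the strip eventually gives the expected signal, but the expected peptide buildup may never appear. What develops in this nerve is fading, probably because disconnected axons degenerate. On limited evidence, expect no change at one day and inconsistent change at two.

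Tie tightly enough to sever the nerve, midway between the ganglion and the first branches, and fix at 72 hours. Compare each segment with the untied opposite nerve. Fading on the gut side would indicate central cell bodies, whereas fading on the ganglion side indicates mostly peripheral ones.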